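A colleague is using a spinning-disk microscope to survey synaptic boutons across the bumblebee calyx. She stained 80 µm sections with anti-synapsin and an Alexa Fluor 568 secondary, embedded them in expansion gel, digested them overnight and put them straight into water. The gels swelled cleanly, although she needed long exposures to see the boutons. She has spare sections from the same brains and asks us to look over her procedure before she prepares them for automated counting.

The most valuable change is to apply both antibodies again between digestion and swelling. Her procedure relies entirely on the original dye, some of which is lost during processing. A typical 3.3-fold expansion then dilutes the remainder about 36-fold. Longer exposures cost time and bleach the sample, whereas fresh antibody can add label. Proteinase K does not necessarily remove every binding site, since epitopes or fragments of the first primary may persist.

She should allow at least four additional days and proceed as follows.

1. Stain as before, include a nuclear dye, and set aside an unexpanded section from every brain.
2. Anchor overnight with 0.1 mg/ml Acryloyl-X and polymerize at 37 °C for 2–2.5 hours.
3. Digest overnight at room temperature with 8 U/ml proteinase K, then wash the enzyme out with PBS.
4. Reapply the primary under its original conditions. The synapsin recipe is 1:50 in PBS containing 0.2% Triton X-100 and 2% goat serum, for two days at 4 °C.
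5. Wash, then reapply the secondary at 1:250 in PBS containing 1% goat serum, also for two days at 4 °C.
6. Wash and expand in six changes of water, 15 minutes each.
7. Find each specimen's expansion factor E by dividing mean expanded nuclear diameter by mean unexpanded diameter, using ten nuclei of one cell type per section.
8. Check labelling through the depth. Assess distortion by aligning before and after images of one nucleus with a similarity transform, followed by a B-spline fit.

The evidence for the gain is qualitative and may not cover other epitopes or harsher digestion. She should initially include once-stained, secondary-only restained and never-primary gels from the same brain, comparing background-subtracted mean intensity times E³ at identical settings and depths. If the extra round contributes only background, she can drop it.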